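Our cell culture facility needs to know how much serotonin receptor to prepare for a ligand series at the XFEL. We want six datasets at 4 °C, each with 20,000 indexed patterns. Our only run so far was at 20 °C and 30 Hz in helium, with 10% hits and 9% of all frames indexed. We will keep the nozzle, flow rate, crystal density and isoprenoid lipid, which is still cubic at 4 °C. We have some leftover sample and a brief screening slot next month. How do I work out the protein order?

Use the screening slot to measure the cold yield before ordering. Cooling can stiffen cubic phase so that it extrudes thicker and accumulates under the pulses rather than detaching. With more material in the beam, hits can roughly double, so your warm yield could substantially overstate the protein needed.

Record beam-on video at each temperature, average dozens of diameters, and take the cold-to-warm ratio r. A first estimate of cold hits is 1 − exp(−rλ), where λ = −ln(0.90). Then measure Y, the indexed frames per collected frame, in a short cold run. Scaling by hits alone would leave you short, because shots containing several crystals index less often.

You need 120,000/Y frames, which take 120,000/(30Y) seconds. That is about 12 hours at Y = 0.09, or 7 hours if Y proves to be 0.16. Multiply the time by your volumetric flow rate and by the protein used per volume of mesophase, then add loading losses.

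Support for this gain is slim, so keep the warm budget until your pilot confirms it.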